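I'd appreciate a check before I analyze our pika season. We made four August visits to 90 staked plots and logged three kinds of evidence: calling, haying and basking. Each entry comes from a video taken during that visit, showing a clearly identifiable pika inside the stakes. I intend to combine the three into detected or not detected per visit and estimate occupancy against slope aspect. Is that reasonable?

Yes, combine them. Evidence types need their own false detection rates, with observations graded by certainty, when an empty plot can yield a record, as happens with old scat judged fresh or outside calls placed inside. All your entries, including calls, show the animal within the plot that day, so each already confirms presence.

Fit the ordinary model: occupancy is z ~ Bernoulli(ψ), and each visit's result is y ~ Bernoulli(z·p). Put aspect on logit(ψ). Your repeat visits will estimate detection probability p and account for missed animals.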